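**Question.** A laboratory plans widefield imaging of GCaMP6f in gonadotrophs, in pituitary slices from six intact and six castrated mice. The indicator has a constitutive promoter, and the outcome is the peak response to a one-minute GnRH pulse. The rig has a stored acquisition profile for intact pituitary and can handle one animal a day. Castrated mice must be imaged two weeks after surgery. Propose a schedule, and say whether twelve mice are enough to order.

**Model answer.** The schedule depends on whether a profile made for untreated tissue will also accommodate treated tissue. A constitutive promoter helps to keep the amount of a sensor steady, but does not fix how brightly it glows between responses. A treatment that raises this resting level leaves less of the detector's range for the response itself.

If castration brightens gonadotrophs, the stored profile could truncate their GnRH peaks and understate their responsiveness. Were the intact mice all imaged first, half the animals would be spent before anyone found out, and extra replicates would only repeat the bias.

There is a specific reason to check. Arcuate kisspeptin neurons can show severalfold higher resting GCaMP6f fluorescence after gonadectomy despite apparently similar indicator protein, enough for stimulation to saturate a camera set for intact tissue. The cause is unproven, and gonadotrophs may or may not behave alike.

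The laboratory should therefore order a few extra mice, perhaps two per group, and image them first, at the same two-week interval. It should compare resting brightness at one nonsaturating setting and then apply the strongest GnRH stimulus. If both groups are clearly visible and neither clips, one profile will do. Otherwise it should fix exposure and gain, match baselines by adjusting illumination, and record the delivered power. The twelve experimental mice should follow in alternating order, with surgeries staggered so that none falls due before the pilot has been analysed.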